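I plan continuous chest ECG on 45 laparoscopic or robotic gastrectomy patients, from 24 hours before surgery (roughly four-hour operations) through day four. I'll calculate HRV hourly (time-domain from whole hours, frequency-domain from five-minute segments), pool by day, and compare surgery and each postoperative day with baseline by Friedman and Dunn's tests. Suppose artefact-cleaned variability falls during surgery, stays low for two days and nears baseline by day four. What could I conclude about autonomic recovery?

The surgical window differs from the others, since it covers about four hours under anaesthesia and mechanical ventilation, while baseline includes a night's sleep. Drugs, imposed breathing and time of day all affect HRV, so the intraoperative fall cannot be assigned to surgical stress alone.

Does that undermine the recovery curve? It would if the postoperative windows were similarly mismatched, but these are whole days compared with a whole baseline day in the same patients. Each index also uses a fixed segment length, so the shorter surgical period does not itself shrink the estimates. Friedman and Dunn's tests suit this pairing.

I could conclude that cardiac autonomic modulation is depressed during surgery, remains so for two days, and returns toward its preoperative level by day four under routine care. If RMSSD and high-frequency power follow that course, they support recovering vagal modulation. I'll report day four as a paired change with a confidence interval, which shows how nearly complete recovery is better than a nonsignificant test can.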